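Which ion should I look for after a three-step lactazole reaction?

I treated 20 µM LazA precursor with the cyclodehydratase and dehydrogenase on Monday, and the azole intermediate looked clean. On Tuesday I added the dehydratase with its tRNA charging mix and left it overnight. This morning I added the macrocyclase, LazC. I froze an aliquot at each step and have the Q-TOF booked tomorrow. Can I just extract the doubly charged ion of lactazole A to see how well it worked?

Expect your main peak at m/z 692.20, rather than the native 701.20. It belongs to Dha4-lactazole, which has an extra dehydroalanine and is 18 Da lighter.

Correct azoles do not limit the dehydratase to its native sites. Five serines are still free, and a reaction run to completion without LazC converts all five. Ser4 normally survives, probably because LazC closes the ring before this slow site reacts. Had you added LazC along with the dehydratase on Tuesday, you would expect the opposite error, +18 Da, with one normally dehydrated serine left intact.

Here is how to check your samples.

1. Run the frozen aliquots first. Each azole subtracts 20.026 Da and each dehydration subtracts 18.011 Da. A drop of about 90 Da across the dehydratase step means five waters were lost, whereas the native pattern would lose 72 Da. Consider threonines too if your construct has any.
2. Calculate the neutral macrocycle mass by taking the modified precursor mass and subtracting the released leader amide and another 18.011 Da.
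3. Extract m/z 692.20, 701.20 and 710.21 with windows of about 0.1 m/z. The native trace alone would probably show a small peak that you could mistake for poor conversion.
4. Extract the leader amide, then look about 100 m/z either side of the quadruply charged precursor for stalled intermediates.
5. Locate the extra dehydration by MS/MS. Accept a peak as native only if its retention time and fragments match an authentic standard.

If you want lactazole A itself, put all the enzymes in at the start, at 1–2 µM each. Include 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, and incubate overnight at 25 °C.

The kinetic explanation is inferred from semiquantitative endpoints in this pathway. For another precursor, run both staged schedules beside the all-together reaction.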